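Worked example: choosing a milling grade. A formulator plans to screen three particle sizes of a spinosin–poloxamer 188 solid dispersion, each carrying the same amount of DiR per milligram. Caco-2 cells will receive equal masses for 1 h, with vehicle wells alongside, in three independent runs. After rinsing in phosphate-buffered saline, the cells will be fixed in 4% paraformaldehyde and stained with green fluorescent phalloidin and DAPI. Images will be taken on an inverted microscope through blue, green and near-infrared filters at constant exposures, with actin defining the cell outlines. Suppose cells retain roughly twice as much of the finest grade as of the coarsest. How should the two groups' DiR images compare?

Let's follow the dye. Every grade carries the same DiR per milligram, so twice the retained material means about twice the dye. Poloxamer 188 dissolves readily, so we are probably seeing DiR delivered to membranes rather than intact particles. That limits what we can say about spinosin absorption, but it doesn't erase the retention difference we have assumed.

Could we lose the difference during staining? Detergents and alcohols can extract DiR, but saline and paraformaldehyde largely leave membrane lipids in place. No extraction step is listed, and phalloidin can usually enter fixed cells well enough to outline them, so we simply keep Triton out of the staining buffer.

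Could brightness stop tracking amount? DiR self-quenches when crowded, but cancelling a twofold difference would need heavy loading, which nothing here suggests. We also have a near-infrared channel well separated from DAPI and green phalloidin, with constant exposures.

We should therefore see brighter DiR images with the finest grade, at roughly twice the coarsest grade's signal per cell after subtracting the vehicle background, provided the pixels are unsaturated. The actin and nuclear images should look similar between groups.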